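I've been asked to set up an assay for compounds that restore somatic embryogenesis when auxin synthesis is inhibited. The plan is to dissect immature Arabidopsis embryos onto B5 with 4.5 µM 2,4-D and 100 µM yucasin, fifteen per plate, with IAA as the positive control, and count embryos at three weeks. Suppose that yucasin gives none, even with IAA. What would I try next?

More IAA is tempting. But I'm assuming that my reagent does one job and leaves the cells otherwise sound. Whenever an exposure exceeds what cells can stand, the damage gets entered in the results as biology. I remember that strong pyridine, used to rinse heme off yeast, inflates their apparent ability to reduce it, probably because the cells become leaky and release reductants.

My equivalent of that harsh rinse would be yucasin on newly cut tissue. Dead explants would look fully inhibited, and nothing could rescue them. I'd overrate the block and discard useful compounds.

And there is a specific warning here: these embryos can all die when dissected directly onto yucasin, while a day of culture without it lets them live. It comes from a single lab, with no mechanism or dose threshold, so I can't assume that a little less inhibitor would be safe.

First I'd look for bleached, arrested explants, and mark the zeros inconclusive unless I could confirm survival. Then I'd repeat with everything on inhibitor-free induction medium for one day, moving all groups, solvent controls included, on day 1. I'd try 50, 100 and 150 µM, pick a dose that lowers yield in living explants, and only then titrate IAA.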